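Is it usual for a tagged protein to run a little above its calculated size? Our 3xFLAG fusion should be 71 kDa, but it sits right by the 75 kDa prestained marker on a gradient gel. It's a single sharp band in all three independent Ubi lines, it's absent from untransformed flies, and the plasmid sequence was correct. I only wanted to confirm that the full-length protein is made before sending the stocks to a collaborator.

Yes, that's entirely normal. An apparent 75 kDa for a 71 kDa protein is within the accuracy of SDS-PAGE. Prestained markers are only approximate, and the acidic 3xFLAG tag often slows migration a little.

A single sharp band in three independent lines, absent from untransformed flies and backed by a correct plasmid sequence, is good evidence that the full-length protein is made.

Go ahead and send the stocks. Include the blot, the antibody and dilution you used, and a note that the fusion runs at about 75 kDa, so your collaborator knows what to expect.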